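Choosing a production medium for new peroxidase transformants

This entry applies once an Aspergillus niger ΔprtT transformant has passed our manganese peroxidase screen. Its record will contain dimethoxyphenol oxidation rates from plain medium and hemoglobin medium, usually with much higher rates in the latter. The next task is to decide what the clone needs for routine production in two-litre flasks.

Hemoglobin supplies protein as well as heme, and protein alone can account for its benefit, even without prtT.

1. Test doses around 5 g/L soy protein and 7.5 g/L skim milk, using 50 g/L stocks autoclaved for 15 minutes. Never rely on albumin alone, because its weak effect can falsely suggest heme shortage.
2. Run dose-matched hemoglobin as the benchmark. Filter it, since autoclaving reduces its effect.
3. Include plain medium and fresh hemin, with and without protein, to test heme directly.
4. Add 5 g/L casamino acids everywhere to limit nutritional differences.
5. Incubate at 25 °C, initial pH 4.5 and 200 rpm. Assay daily through day four, because cultures peak at different times.
6. Compute (test − plain)/(hemoglobin − plain) from same-day, blank-corrected rates. Values of about one or more make added heme unnecessary. Pursue heme only if hemin helps.
7. Confirm the winner in each clone, because findings elsewhere are mixed. Check that purification tolerates it, and avoid soy and milk where defined medium is required.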